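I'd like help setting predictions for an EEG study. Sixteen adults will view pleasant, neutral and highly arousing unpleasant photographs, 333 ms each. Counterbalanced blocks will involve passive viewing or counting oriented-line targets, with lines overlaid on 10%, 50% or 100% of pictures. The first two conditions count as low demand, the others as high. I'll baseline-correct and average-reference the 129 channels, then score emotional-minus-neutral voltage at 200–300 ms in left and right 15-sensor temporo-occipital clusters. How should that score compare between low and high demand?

This score is the early posterior negativity, in which emotional pictures produce more negative temporo-occipital voltage than neutral ones. It was established largely with unobstructed photographs viewed passively or under light task demands. Its reputation for being automatic therefore rests on conditions in which visual processing resources were freely available. Here, discriminating lines at the same location, with each picture lasting only 333 ms, draws on the same extrastriate resources during the scoring window. Highly arousing content might resist that competition, but it would need to be nearly independent of attention to keep the effect intact. That is unlikely when lines require a decision on half or all of the pictures.

The standard measure also assumes equally visible pictures, whereas overlay frequency rises with demand. Lines could obscure content and evoke their own target-related negativity. Additive line responses cancel in the emotional-minus-neutral subtraction if overlays and targets are balanced across categories. Masking would not cancel, but thin lines should hide too little of a scene to explain a large reduction. Comparing line-free pictures from the 10% and 50% blocks provides a useful check.

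Rapid presentation also means that each baseline contains activity from the preceding picture. With category transitions balanced, this carryover should average out of the contrast and is unlikely to create a demand effect.

The prediction is therefore a clearly negative score under low demand, roughly −1 to −2 µV, and a substantially smaller one, closer to zero, under high demand. Passive viewing and the 10% condition should look similar, with attenuation at 50% and 100% in both hemispheres. Some residual negativity may survive, particularly for the most arousing pictures. The planned test should be an emotion-by-demand interaction, with the high-minus-low difference in the score expected to be positive.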